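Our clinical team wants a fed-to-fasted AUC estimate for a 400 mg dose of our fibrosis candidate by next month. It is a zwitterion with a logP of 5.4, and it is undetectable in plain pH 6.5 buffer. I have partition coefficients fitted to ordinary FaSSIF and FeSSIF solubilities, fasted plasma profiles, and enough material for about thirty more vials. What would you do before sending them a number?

Use the vials to see whether fatty acid changes your coefficients. Oleic acid can roughly halve fasted solubility and shift fed solubility severalfold either way with pH, so your present fit may inflate fasted AUC and understate the ratio. This has little independent confirmation, so test it directly.

Prepare taurocholate/phosphatidylcholine at 3/0.75 mM (fasted) and 15/3.75 mM (fed), each with and without oleic acid/cholesterol at 0.53/0.027 and 6.5/0.72 mg/mL respectively. Measure fasted media at pH 6.5 and fed media at 5, 6.5 and 7, in triplicate, recording final pH.

Fit S = S0(1 + Kn·B/55.6) + Si(1 + Ki·B/55.6), with B as bile salt molarity, S0 and Si as neutral and ionized aqueous solubilities, and Kn and Ki as their coefficients. Keep the standard and supplemented pairs separate, since the equation ignores composition. Start from fasted pH 6.5 and fed pH 5, check residuals everywhere, and vary your assumed S0.

Simulate both states with each set. Lead with the supplemented prediction if your fasted profiles support it. A later fed match would prove little, because permeability may limit fed absorption.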